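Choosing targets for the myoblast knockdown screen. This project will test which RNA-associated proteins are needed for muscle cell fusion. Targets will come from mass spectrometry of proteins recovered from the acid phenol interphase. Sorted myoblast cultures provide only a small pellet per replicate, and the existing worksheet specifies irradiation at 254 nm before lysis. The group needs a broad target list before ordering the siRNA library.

1. Replace irradiation with 0.1% formaldehyde in PBS for 10 minutes at room temperature. This matters most, because UV recovers much less protein, and anything undetected never enters the screen.
2. Quench with 125 mM glycine for 5 minutes. Do not fix harder, since selectivity at higher doses is unestablished.
3. Perform three TRIzol-chloroform separations, keeping each interphase, to wash out free protein.
4. Precipitate with methanol, resuspend, heat at 95 °C for 20 minutes, cool, and digest with RNase A/T1. Separate again and collect the organic phase, where proteins released from RNA now partition.
5. Pilot this beside UV, uncrosslinked and no-RNase samples, because support comes mainly from a few markers in HEK293T cells. On blots of equal fractions, require RNase-dependent hnRNP C and SRSF1 and exclusion of histone H3 and actin.
6. Remove glycoproteins before selecting targets, as they reach the interphase without RNA.
7. Retest important screen hits with UV before calling them direct binders, because formaldehyde also captures proteins that associate through a partner.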